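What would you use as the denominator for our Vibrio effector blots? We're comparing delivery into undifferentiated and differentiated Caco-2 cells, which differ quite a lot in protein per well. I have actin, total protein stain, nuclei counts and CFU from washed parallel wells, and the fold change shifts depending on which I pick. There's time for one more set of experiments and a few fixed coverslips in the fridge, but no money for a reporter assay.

I'd use nuclei counts and report effector per cell, with washed CFU per cell shown alongside. Differentiation changes both protein and actin per cell, so either denominator can create a fold change without any difference in delivery. Keep the total protein stain for checking loading and transfer.

Effector per CFU answers a different question, namely how much effector there is per cell-associated bacterium, whether attached or internalized. If the difference per cell disappears per CFU, bacterial load probably explains it. Treat that ratio as secondary, since Vibrio grows quickly and damaged cells wash away.

Use the coverslips first. Stain with DAPI and phalloidin to check density, cell loss and whether bacteria cluster at island edges. Take z-stacks of the differentiated cells, whose crowded nuclei are easy to undercount. If they're still unpermeabilized and you have a Vibrio antibody, label external bacteria first, then permeabilize and label all bacteria in a second color. Uptake may be negligible for your strain, but internal bacteria can add effector even at equal CFU. If the band follows internal bacteria per cell, report it as cell-associated effector rather than injection.

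For the last set, aim for three independent infections with matched inoculum, volume and area, harvested before cells detach. Count nuclei in parallel infected wells, load equal cell equivalents, and include a twofold dilution series to check linearity. Extract with digitonin and blot for a bacterial marker such as RpoA, adding a translocation-deficient mutant if you have one, because no denominator corrects for effector still inside bacteria.

If nuclei prove uncountable, report effector per well of equal area. Either way, show the other normalizations in the supplement, and claim a direction only as strongly as they support it.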